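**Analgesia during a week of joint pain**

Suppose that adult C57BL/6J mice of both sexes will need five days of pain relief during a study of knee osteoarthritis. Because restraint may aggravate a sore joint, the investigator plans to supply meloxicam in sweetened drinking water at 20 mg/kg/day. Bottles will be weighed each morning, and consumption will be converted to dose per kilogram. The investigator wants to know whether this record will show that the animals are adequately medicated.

A bottle record estimates intake, but it cannot show how long the drug stays in the blood. On this regimen, morning plasma concentrations reach or exceed the estimated therapeutic range of roughly 400–900 ng/mL, then drop below it late in the light phase. That range comes from dogs and cats, and it remains uncertain whether mice lose pain relief during the dip.

The regimen also does harm. In healthy adults of this strain, five days produces patchy, mild to moderate inflammation of the stomach and small intestine in both sexes. Females account for most clinical illness. Even with fluids, about a quarter of them lose 10–20% of their weight, and roughly a tenth reach humane endpoints with severe intestinal lesions and peritonitis. Lower doses cannot be assumed safe.

Plan the analgesia as follows.

1. Choose a drug that gives steadier concentrations in water, beginning with carprofen.
2. Weigh each mouse before treatment and daily thereafter.
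3. After the first day, measure plasma drug in a few males and females at the end of darkness and at the end of the light phase.
4. Change the regimen if evening concentrations are low for that drug or weight loss is marked, whatever the cause.
5. Score joint pain, including gait and weight bearing, and treat breakthrough pain. Carprofen has yet to be shown to control pain better.
6. Examine the stomach and small intestine at necropsy, because an animal can maintain its weight with an injured gut.

Repeated meloxicam injections are a poor substitute. Doses of 10–20 mg/kg can cause stomach ulcers or death, and no lower-dose schedule is established as both safe and continuous. One subcutaneous injection of 5 mg/kg maintains levels for up to six hours, so reserve it for brief, mild pain and confirm that it works. For these five days, validate carprofen in water before the main experiment begins.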